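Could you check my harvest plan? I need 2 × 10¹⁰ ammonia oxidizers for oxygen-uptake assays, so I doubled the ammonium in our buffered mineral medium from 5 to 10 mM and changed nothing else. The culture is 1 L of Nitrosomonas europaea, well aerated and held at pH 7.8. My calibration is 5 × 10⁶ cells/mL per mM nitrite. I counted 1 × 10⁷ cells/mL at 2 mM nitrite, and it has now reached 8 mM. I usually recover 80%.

Your nitrite calibration is a reasonable basis for this harvest. Raising ammonium alone causes trouble in archaea that depend on pyruvate to scavenge peroxide. They can exhaust it and stop dividing while still producing nitrite. You are growing Nitrosomonas europaea, a bacterium that has its own catalase and routinely grows at this ammonium concentration without a scavenger. You have no need to add pyruvate or assume a plateau.

1. Take the nitrite formed since your count, which is 8 − 2 = 6 mM.
2. Multiply by your yield to get 3 × 10⁷ new cells per mL. Adding the cells already present gives 4 × 10⁷ per mL.
3. Divide your target of 2 × 10¹⁰ by that density to get 500 mL.
4. Divide by 0.8 for recovery, and collect 625 mL.

Harvest soon, while ammonium remains and the cells are active. Wash them into assay buffer to remove the spent medium, and normalize your oxygen-uptake rates to the final suspension as you normally would.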